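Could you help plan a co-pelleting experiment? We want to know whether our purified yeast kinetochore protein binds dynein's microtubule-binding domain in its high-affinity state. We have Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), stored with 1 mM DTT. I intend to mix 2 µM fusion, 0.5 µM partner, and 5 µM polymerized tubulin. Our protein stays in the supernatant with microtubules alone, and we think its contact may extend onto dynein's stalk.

Change both the fragment and the buffer. Your fusion behaves as the weak 89:82 stalk register and could understate the interaction even at matched microtubule occupancy.

1. Reclone with Dyn1 3019–3309 to obtain the 85:82 register, adding K3077C and A3250C. Grafting 3097–3220 onto SRS's helices also gives strong binding, but would discard your possible stalk contact.
2. Express at 16 °C, purify at pH 8.0, and form and verify the disulfide. Omit DTT from every assay component, because full strong binding depends on this bond.
3. Compare old and new fusions with excess polymerized tubulin, T, using fraction bound = Bmax × T/(Kd + T). Let those affinities guide your concentrations.
4. Keep the partner at 0.5 µM while titrating fusion, and graph recruited partner against bound fusion. Include a kinesin motor domain on SRS as the scaffold control. Cross-check by fluorescence microscopy, since this readout needs validation for pelleting.
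5. Test any apparent state preference with the whole motor domain, nucleotide-free versus ATP plus vanadate.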